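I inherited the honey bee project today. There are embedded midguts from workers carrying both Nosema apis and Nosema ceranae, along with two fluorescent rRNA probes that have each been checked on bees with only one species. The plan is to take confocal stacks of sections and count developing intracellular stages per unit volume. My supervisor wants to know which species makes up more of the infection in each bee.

What will I divide by? Adding my two counts assumes that both probes find the same fraction of their targets, and the checks so far never tested that. Either could miss cells in a doubly infected gut, making its partner look dominant.

So I need a probe covering the whole genus on the adjacent section, imaged to the same depth in the matching epithelium. I must do this for every bee, because good labelling in one cannot vouch for another. Some duplicate genus sections will tell me the ordinary scatter.

With apis density A, ceranae density B and genus density G, I will log A/G, B/G and 1 − (A + B)/G, labelling the last "unassigned". If that remainder is within scatter, A/(A + B) will do. If it is clearly negative, I troubleshoot the staining. If it is clearly positive, apis could hold anything from A/G to 1 − B/G. Splitting the remainder proportionally would just restore my original assumption.

I will name a winner only when its floor is clearly over half. Even that depends on the genus probe seeing both equally, with no third species present.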